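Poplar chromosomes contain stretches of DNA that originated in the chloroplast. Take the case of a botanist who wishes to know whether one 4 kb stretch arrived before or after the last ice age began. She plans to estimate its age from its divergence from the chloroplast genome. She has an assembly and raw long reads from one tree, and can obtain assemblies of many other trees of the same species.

Most people would align the one assembled copy and convert its divergence directly into years. This assumes that another assembly would give the same divergence. For certain mitochondrial insertions in pigs, that assumption fails: some assemblies show about 2% and most about 10%, a roughly fivefold difference in apparent age. It is not established that chloroplast insertions behave similarly. If they do, an old poplar insertion could pass for a recent one.

The botanist should therefore locate the stretch by its nuclear flanks in many assemblies, preferably from different pipelines, and align every copy to one chloroplast genome. Two or three copies are too few, since outliers can resemble each other. Consistent identities allow ordinary dating with rates appropriate to poplar.

A copy several percentage points higher calls for that tree's raw long reads, restricted to those running from unique flanks into the insertion. If their consensus is more diverged, dating it is the first thing to try. If it matches, the sequence is real, but cannot alone date an event shared by all carriers. Without reads, she should use the lower identity common to many trees.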